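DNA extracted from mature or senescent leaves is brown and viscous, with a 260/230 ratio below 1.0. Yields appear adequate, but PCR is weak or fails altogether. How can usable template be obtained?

The extracts probably contain oxidised polyphenols, which cause the colour, and polysaccharides, which cause the viscosity. Both inhibit PCR. First try 1:10 and 1:100 dilutions with 0.4 µg/µl BSA in the reaction, which is often enough. To confirm inhibition, spike some extract into a PCR that normally works. If that still amplifies, check your DNA for degradation and try a shorter target.

To rescue existing DNA, bring it to 2 M NaCl and precipitate with two volumes of ethanol, leaving much of the polysaccharide dissolved. Remaining colour is best tackled with an inhibitor removal column, although oxidised phenolics can bind irreversibly.

For fresh extractions, grind only about 50 mg of tissue, frozen, and wash it once or twice in cold buffer containing 0.35 M sorbitol, 100 mM Tris at pH 8, 5 mM EDTA, 1% PVP-40 and 1% mercaptoethanol. Lyse the pellet for 30 to 60 minutes at 65 °C in 1 ml of CTAB buffer with 1.4 M NaCl, 2% PVP and 2% fresh mercaptoethanol, working in a fume hood. Extract twice with chloroform and isoamyl alcohol, precipitate briefly with room-temperature isopropanol, and wash twice with 70% ethanol.

Quantify by fluorescence, because these contaminants inflate absorbance readings. If the leaves remain troublesome, use an inhibitor-tolerant polymerase, or sample buds or cambium instead.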